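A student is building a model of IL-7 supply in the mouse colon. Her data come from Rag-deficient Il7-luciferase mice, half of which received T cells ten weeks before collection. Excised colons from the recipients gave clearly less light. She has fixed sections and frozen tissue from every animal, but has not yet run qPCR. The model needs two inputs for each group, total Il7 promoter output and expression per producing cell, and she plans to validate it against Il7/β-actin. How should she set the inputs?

**1. What is the usual approach, and why does it fail?**

The usual approach lowers both inputs in proportion to the light. That can give per-cell expression the wrong direction, because light is proportional to producer number × activity per producer. Without T cells, surplus IL-7 drives overgrowth of the epithelium that makes it. Transfer reverses this by about eight to twelve weeks, dimming the colon.

In contrast, Il7/β-actin ≈ producer fraction × transcripts per producer ÷ mean β-actin transcripts per cell. Epithelium supplies much of the colon's RNA, so its loss removes target and reference together and largely cancels.

**2. What should she enter instead?**

She should enter lower total output and provisionally higher expression per cell. T cells consume IL-7, apparently relieving the repression of Il7 by IL-7 receptor signaling.

To get numbers, she should measure crypt height, producers per crypt and the Ki67-positive fraction, then divide the fold change in light by the fold change in producer number. Hypothetically, half the light from one third as many producers means 1.5 times the activity per cell. Il7/β-actin from the same colons should then rise by up to 1.5-fold. Neither assay supplies a value for available IL-7 protein.

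**3. What must she check before trusting the model?**

Results differ between labs and the imaging evidence is thin, so she needs her own effect sizes and controls. Rag-deficient hosts lacking the receptor should have no hyperplasia and high Il7 mRNA that transfer leaves unchanged. Receptor-deficient T cells, if they engraft, should leave hyperplasia intact. Mice carrying only naive T cells of irrelevant specificity should resemble recipients, arguing against inflammatory induction.

Establishing increased transcription requires nascent RNA from sorted producers. The prediction may fail if colitis adds much leukocyte RNA or if producers are a small, selectively lost population.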